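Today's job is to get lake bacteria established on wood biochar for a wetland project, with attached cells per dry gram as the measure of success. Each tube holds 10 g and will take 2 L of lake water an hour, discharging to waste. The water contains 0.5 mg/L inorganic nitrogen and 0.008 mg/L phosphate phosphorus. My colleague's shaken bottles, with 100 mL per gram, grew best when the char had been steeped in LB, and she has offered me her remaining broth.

Before accepting, I need to work out how much water each gram will meet. In her bottles it met 0.1 L, holding just 0.0008 mg phosphorus, so LB won by bringing its own. In my tubes it meets 2 L/h × 192 h ÷ 10 g, or about 38 L, over eight days. That carries 19 mg nitrogen and 0.31 mg phosphorus. Consuming 10 mg of sugar carbon takes roughly 1.2 mg and 0.26 mg respectively, probably less in practice. The lake can therefore cover a sugar diet.

That points to sucrose, which clings to activated carbon and can support several times more biofilm than LB under flow. I will shake each dry gram in 50 mL of sterile 0.48 g/L sucrose for 24 hours, rinse briefly and pack.

Biochar may hold sugar less well, and the evidence comes from activated carbon in one groundwater. I will check uptake from the drop in dissolved organic carbon and run LB and untreated tubes alongside, sonicating all samples identically for counting. I will sample around day eight, expecting any gain to fade afterwards.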